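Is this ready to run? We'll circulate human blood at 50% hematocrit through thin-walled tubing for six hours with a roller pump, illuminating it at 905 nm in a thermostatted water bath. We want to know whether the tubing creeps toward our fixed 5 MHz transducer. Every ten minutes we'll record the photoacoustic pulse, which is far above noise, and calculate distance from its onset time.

Prolonged pumping can release an absorber from the particles holding it, and that may alter signal strength even in a closed system, possibly through reduced scattering. In concentrated blood, near-infrared amplitude falls by roughly a quarter to a third at 30% lysis, with all the hemoglobin still present. Anyone reading concentration from pulse height would infer a loss.

Your cells may well lyse, but you are measuring when the pulse begins. That depends on the distance to the nearest blood and on the speed of sound in the intervening wall and water. A somewhat weaker pulse starts at the same moment.

So go ahead as planned. Trigger from the laser, find each onset, and multiply its shift by the speed of sound at your bath temperature, using one-way travel.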